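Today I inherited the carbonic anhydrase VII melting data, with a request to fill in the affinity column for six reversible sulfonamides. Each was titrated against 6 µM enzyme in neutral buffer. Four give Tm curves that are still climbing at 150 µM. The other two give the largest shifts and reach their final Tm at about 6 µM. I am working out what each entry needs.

The four climbing curves behave as equilibrium predicts, so I can fit them whole. The other two stop at one ligand per protein, which can happen with picomolar binding. Slow release is the suspected reason, though it is unproven. If I include their plateaus, the model will conclude that lots of free ligand was needed for those shifts, and I will underrate my best compounds.

For that pair I will recheck active enzyme and sample closely from 3 to 12 µM. Then I will make Lt = (Ku − 1)(Kd + Pt/(2Ku)) pass through the zero-dose Tm and the earliest saturated point alone. Lt and Pt are ligand and protein totals, while Kd and the unfolding constant Ku are evaluated at Tm. Unfolding parameters and binding enthalpy stay fixed.

I cannot assume this works for isoform VII, since the evidence is slim. I will rerun both at pH 5 to loosen binding, with that condition's unfolding parameters. Dividing each Kd, at a common temperature, by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)) corrects for sulfonamide and zinc-water ionization. Entries whose intrinsic values differ much beyond twofold get marked unconfirmed.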